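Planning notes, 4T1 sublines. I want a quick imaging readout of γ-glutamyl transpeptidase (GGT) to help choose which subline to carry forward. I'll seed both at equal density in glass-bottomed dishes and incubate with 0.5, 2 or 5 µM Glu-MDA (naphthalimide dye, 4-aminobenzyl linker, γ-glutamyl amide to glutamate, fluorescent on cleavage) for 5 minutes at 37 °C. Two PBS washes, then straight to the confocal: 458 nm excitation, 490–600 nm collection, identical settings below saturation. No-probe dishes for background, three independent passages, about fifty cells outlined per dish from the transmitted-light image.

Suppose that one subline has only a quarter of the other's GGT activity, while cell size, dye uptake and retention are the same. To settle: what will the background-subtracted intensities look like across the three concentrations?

The low-GGT subline should be dimmer at all three concentrations, at roughly a quarter of the other's intensity, and both should brighten from 0.5 to 2 to 5 µM.

Five minutes with a large reservoir of probe should keep cleavage near its initial rate, so the dye formed tracks enzyme activity. With size, uptake and retention equal, that carries through to mean intensity. Well below Km, each subline would give signals of about 1:4:10 across the series. If 5 µM starts to saturate the enzyme, both curves will bend together and the ratio will hold. Any faint fluorescence from uncleaved probe would narrow the gap somewhat.

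Could something other than GGT release the dye? To hide a fourfold difference, it would have to rival GGT's cleavage rate within those five minutes. The linker only fragments once the γ-glutamyl amide is cut, and that side-chain bond is a poor substrate for ordinary peptidases and stable to cellular thiols and oxidants on this timescale. Even a shared contribution equal to a tenth of the brighter line's GGT signal would only move the ratio from 4 to about 3, leaving the ranking intact.

The absolute gap should be largest at 5 µM, while the dim line at 0.5 µM will be closest to background and noisiest. I'll compare dish means across the three passages and take the consistently brighter subline as the higher-GGT one.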